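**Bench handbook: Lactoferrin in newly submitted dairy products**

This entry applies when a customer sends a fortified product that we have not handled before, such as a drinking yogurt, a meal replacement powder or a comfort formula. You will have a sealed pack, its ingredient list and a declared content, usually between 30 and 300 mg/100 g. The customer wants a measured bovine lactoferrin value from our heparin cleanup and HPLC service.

1. Measure spike recovery for every product, extracting twice in warm pH 8 phosphate. This often suffices, but laboratories disagree, especially over partially hydrolysed formula, and external calibration hides losses.
2. Below 90% recovery, combine 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 in phosphate. They work best together, and heparin binding survives.
3. Adjust to pH 6.0 last, because this mixture recovers less towards pH 8.
4. Consider two or three extractions below 100 mg/100 g, since one may leave protein behind.
5. Recheck recovery, because the recipe's evidence is narrow.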